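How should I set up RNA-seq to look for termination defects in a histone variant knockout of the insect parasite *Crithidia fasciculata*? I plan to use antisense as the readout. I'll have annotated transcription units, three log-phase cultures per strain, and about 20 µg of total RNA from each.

Best answer: "Antisense" covers several RNA populations, and your preparation decides which get averaged. A jump in a scarce one fades when the rest hold still. Kidney cells lacking Rac1 have excess RhoA signalling just before division, yet extracts pooling all stages look normal.

Plentiful background antisense could similarly flatten your mutant's signal into a false negative. That probably happens in bloodstream *T. brucei*, where rRNA depletion yields 10–100 times more baseline antisense and misses the local peaks that poly(A) selection finds after base J loss. Conversely, the broad rise after histone H4v loss needs depletion.

*Crithidia* may differ, so check by making both stranded library types from every sample. Normalize to total mapped reads, compare knockout with wild type within each type, and label every result with its RNA fraction.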